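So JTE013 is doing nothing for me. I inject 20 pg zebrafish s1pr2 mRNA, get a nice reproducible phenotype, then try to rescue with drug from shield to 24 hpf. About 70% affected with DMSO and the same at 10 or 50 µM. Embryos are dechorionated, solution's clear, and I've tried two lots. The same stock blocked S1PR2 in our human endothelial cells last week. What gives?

Most likely the problem is JTE013 itself. Expect it to look like vehicle in this assay, even at 50 µM, because mammalian potency and selectivity don't reliably carry over to zebrafish embryos for S1P antagonists. Whether that reflects receptor differences or poor uptake is unclear. Your endothelial result, two lots and clear solutions leave little reason to blame the preparation, and I wouldn't go above 50 µM.

Try VPC23019 at 50 µM from 5.5 to 24 hpf. Although sold for S1PR1 and S1PR3, it appears to block zebrafish S1pr2 along with S1pr1, S1pr3a and S1pr5a, so it should rescue but won't establish subtype specificity. Before calling any antagonist selective, test it against each fish receptor's overexpression phenotype.

If you need to know why JTE013 fails, inject human S1PR2 mRNA, titrated to a similar phenotype, alongside the fish mRNA in the same clutch. Try 10, 20 and 40 pg, then treat both sets with DMSO or 10 and 50 µM drug. Rescue of only the human receptor points to a species difference and shows that the drug gets in. If the human mRNA gives no phenotype, express each receptor in the same cell line and compare JTE013 dose responses against a submaximal S1P dose, using a Rho or SRF reporter. If both receptors are blocked in cells but neither is rescued in embryos, poor exposure becomes the likely explanation.

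JTE013 might still work with other timing. The mRNA is translated well before shield, so gastrulation movements may already be going wrong by the time enough drug accumulates. Add an arm treated straight after injection. You may also have more receptor than the drug can suppress, so include 5 and 10 pg of the fish mRNA and score severity blind, since percent affected can hide a partial rescue.

Treat some uninjected siblings early as well. Loss of s1pr2 causes cardia bifida and tail blisters, as in miles apart mutants, so seeing those would suggest that the drug can reach and inhibit the native receptor.

If what you need is evidence that your phenotype depends on receptor signaling, you can skip the drug. Compare with an equally expressed signaling-dead receptor, such as a miles apart missense variant, or test for suppression by partially inhibiting Gα13 or Rho signaling.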